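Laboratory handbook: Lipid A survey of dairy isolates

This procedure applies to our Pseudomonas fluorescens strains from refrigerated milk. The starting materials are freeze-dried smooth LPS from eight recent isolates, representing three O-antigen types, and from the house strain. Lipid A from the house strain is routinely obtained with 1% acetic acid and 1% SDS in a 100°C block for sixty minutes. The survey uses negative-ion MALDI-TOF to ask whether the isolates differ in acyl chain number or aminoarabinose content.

No isolate goes to the spectrometer until its cleavage has been seen on a gel. The routine digest can work on several strains and fail on the next. MALDI-TOF scarcely registers the uncut material, so failure can yield a convincing profile of only a minority of the molecules.

1. Put aside test portions and schedule one or two additional days, so that a resistant isolate does not cost you the whole stock.
2. Apply the routine digest to a portion of every isolate and the house strain. The latter distinguishes a resistant sample from a bad run. Test all eight, because O-antigen type does not reliably predict behavior.
3. Separate equal quantities of digest and starting LPS by SDS-PAGE, next to starting LPS at 10% of that load, and stain with silver. This is the deciding step. The ladder disappears upon cleavage, and a trace below the 10% lane means that no more than about a tenth remains.
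4. Retest failures in 2% acetic acid with 2% SDS, followed if necessary by 4% with 4%. At either level, withdraw gel samples each hour for around four hours at 100°C. Gradual increases avoid overshooting.
5. Digest each main stock under the lightest conditions that abolished its ladder. Isolates that passed step 3 need nothing further, and extra exposure would harm their lipid A.
6. After any increase, take a separately extracted batch through 1 M acetic acid at 100°C for 1.5 to 4 hours. Matching spectra from two methods support the profile.
7. Inspect for drops of 80 Da (phosphate), 131 Da (aminoarabinose) or an acyl chain, since these can mimic strain differences. Compare routine and intensified digests of the house strain as well, because both acid methods might inflict identical losses.
8. Log concentrations and times for every isolate. Evidence on resistance is limited and a core difference is only the suspected cause, so conditions found for one isolate should not be assumed for another.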